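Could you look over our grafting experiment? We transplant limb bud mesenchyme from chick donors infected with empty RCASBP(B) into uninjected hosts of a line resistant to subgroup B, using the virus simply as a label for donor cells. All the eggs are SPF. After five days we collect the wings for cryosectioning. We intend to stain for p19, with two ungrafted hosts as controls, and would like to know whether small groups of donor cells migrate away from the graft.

Label the donor cells by their subgroup B envelope. Resistance to infection does not stop a host from making Gag from its own endogenous proviruses. Such expression is common in SPF embryos and can occupy just two or three cells, which you would read as migrants. It also varies within a flock, so two negative hosts cannot clear the others. The evidence comes from White Leghorn heads, and the rate in wings is unknown.

1. Obtain chicken antiserum specific to subgroup B. The endogenous loci are subgroup E and should not react.
2. Titrate it on infected donor tissue and ungrafted wings. Include a secondary-only slide to reveal the embryo's own IgY.
3. Stain about every fifth section of several ungrafted wings for Gag. Any positive patch is your best specificity control and should lack B envelope.
4. Incubate paraformaldehyde-fixed experimental sections overnight at 4°C, then apply fluorescent anti-chicken IgY.
5. Count a distant cluster as donor-derived only if it carries B envelope.

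If you cannot get a suitable serum, use an in situ probe against the B-specific regions of gp85.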